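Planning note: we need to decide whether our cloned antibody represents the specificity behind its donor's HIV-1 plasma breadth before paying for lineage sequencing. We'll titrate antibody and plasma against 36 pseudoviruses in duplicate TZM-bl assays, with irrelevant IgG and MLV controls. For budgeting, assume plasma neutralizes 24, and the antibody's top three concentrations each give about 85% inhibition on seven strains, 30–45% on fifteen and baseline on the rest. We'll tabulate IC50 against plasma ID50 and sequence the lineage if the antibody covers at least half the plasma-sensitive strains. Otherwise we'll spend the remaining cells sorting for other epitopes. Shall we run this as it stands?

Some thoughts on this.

On your budgeting numbers, the antibody reaches an IC50 on seven of 24 strains at best, or 29 percent, so the rule sends you back to sorting. Yet it inhibits another fifteen, and if those are plasma-sensitive, it recognizes 22 of 24. The whole decision rests on what those fifteen mean.

Could they be noise? A single reading of 30 percent might be, but three concentrations in duplicate, with clean IgG and MLV controls, would be hard to dismiss. Could the antibody simply be weak? With threefold dilutions, the top three points span ninefold, over which an ordinary curve starting at 30 percent should climb to nearly 80. Yours stay flat, and even the best strains stall at 85. That suggests saturation, with a fraction of virions remaining resistant.

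Such plateaus can arise because genetically identical pseudoviruses differ in Env glycosylation or conformation. One clone may handle only some forms, while its somatic relatives in plasma tolerate more and neutralize the same strains through the same epitope. An IC50 table would score a 45 percent plateau as no recognition at all, so I think there is a substantial risk of abandoning the right lineage. A second specificity could still account for the plasma's activity, and these curves alone cannot exclude that.

Run the titrations, but change the decision rule first. Record plateau height alongside IC50, and count a strain as recognized when inhibition is reproducibly above controls and titrates away on dilution. Then check that the recognized strains fall mainly among the 24 that plasma neutralizes, sparing the twelve it does not. If that pattern holds and at least twelve plasma-sensitive strains qualify, sequence the lineage. On your assumed numbers I expect that to be the better investment, though attributing the breadth to it will remain provisional until you test the relatives.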